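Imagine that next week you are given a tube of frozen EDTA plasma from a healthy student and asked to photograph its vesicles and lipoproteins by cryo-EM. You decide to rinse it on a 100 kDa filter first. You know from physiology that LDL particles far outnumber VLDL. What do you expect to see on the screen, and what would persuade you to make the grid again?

Most of you will predict a field full of neat little LDL particles. What you get is dense graininess, with recognisable VLDL, the occasional small vesicle, and LDL that you can barely distinguish. We have only a thin set of visual observations behind that description, but the practical rule is firm: grain and indistinct LDL do not, by themselves, justify remaking the grid.

Why would something abundant be hard to see? The beam passes through the whole layer of ice, and everything in its path lands in one picture. The likely culprit is plasma protein held back by the filter, though taking protein away might not be enough to reveal LDL.

For good pictures of vesicles and VLDL, use size exclusion chromatography, which clears the grain. It is also meant to remove LDL, so you won't be counting that. Take plasma that has been spun twice and filtered at 800 nm, and put 0.5 mL on a 35 nm qEVoriginal Gen 2 column in DPBS. Wait for 2.9 mL, catch four 0.4 mL fractions, and bring the second to the microscope.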